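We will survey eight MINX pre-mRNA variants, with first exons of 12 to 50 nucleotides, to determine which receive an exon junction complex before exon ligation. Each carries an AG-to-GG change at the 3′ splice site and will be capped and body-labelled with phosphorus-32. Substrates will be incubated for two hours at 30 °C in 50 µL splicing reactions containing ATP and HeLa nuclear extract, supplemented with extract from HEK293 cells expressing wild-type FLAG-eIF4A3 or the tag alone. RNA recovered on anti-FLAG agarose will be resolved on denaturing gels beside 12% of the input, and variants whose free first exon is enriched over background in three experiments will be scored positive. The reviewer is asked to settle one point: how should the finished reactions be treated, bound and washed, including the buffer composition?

A free first exon on my beads shows only that it was connected somehow to FLAG-eIF4A3. The GG mutation stalls splicing after the first step, leaving that exon held inside the spliceosome with the lariat intermediate. Since eIF4A3 can be recruited through CWC22 without clamping onto RNA, a gentle immunoprecipitation could recover even an exon too short to carry a junction complex. The tag-only control would not reveal this, and three repeats would simply reproduce it.

So I need to break those indirect contacts while preserving the assembled core. Once locked by MAGOH and Y14, eIF4A3 grips RNA very stably with bound nucleotide and magnesium, which argues for a harsh wash without EDTA. Salt alone may not suffice, because the catalytic spliceosome has a salt-resistant core. Heparin and a zwitterionic detergent should help strip loosely associated protein, and heparin also discourages binding after the reaction. Full denaturation would require crosslinking, whose efficiency could vary among exons. Short exons carry less label, but comparison with their own input band handles that.

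I would chill each reaction and dilute it tenfold in 20 mM HEPES-KOH at pH 7.9, 500 mM NaCl, 2 mM MgCl2, 0.1% NP-40, 1% Empigen BB and 0.5 mg/mL heparin. After 15 minutes on ice, I'd spin it, bind the supernatant to anti-FLAG agarose for two hours at 4 °C, and wash five times with 1 mL of the same buffer without heparin. I'd recover the RNA with proteinase K, phenol extraction and ethanol precipitation with glycogen.

I'm confident that disruption is needed, but less sure of these exact concentrations. I would first confirm that normally spliced MINX mRNA survives this treatment on the beads, so that a negative means something. In the survey, I'd accept a positive only when the first exon is enriched while the lariat intermediate in that lane stays near background, since recovering both could still mean intact spliceosomes.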